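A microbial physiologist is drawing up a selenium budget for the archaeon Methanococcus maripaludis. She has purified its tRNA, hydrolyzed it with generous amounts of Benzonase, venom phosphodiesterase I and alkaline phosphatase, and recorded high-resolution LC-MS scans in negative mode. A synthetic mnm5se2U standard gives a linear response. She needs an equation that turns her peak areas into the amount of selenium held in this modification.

Calculate mnm5se2U from three signals, taking particular care to include a product 154 Da heavier than the nucleoside. The reason follows from where each residue goes during hydrolysis.

Suppose the tRNA contains N moles of the residue. An amount F becomes free nucleoside, D stays joined to the neighboring uridine, and P becomes the heavier product. Each carries one modified base, so

N = F + D + P.

Ordinary calibration measures F and therefore falls short by D + P. Generous digestion drives D down to a few percent, but that cleavage apparently feeds P as well as F. As D approaches zero, the shortfall thus approaches P, which need not be small. Spiked nucleoside bypasses cleavage and can be fully recovered whatever P is.

Each peak area A equals an amount multiplied by that form's response factor r, which gives

N = A(F)/r(F) + A(D)/r(D) + A(P)/r(P).

To obtain the areas, extract [M−H]− at 350.026 for F, 656.051 for D and about 504.0 for P, across all retention times. The exact mass of P is unsettled, so use ±0.2 until you have measured it. Verify each peak by its selenium isotope pattern, its modified-base fragments and its absence from a blank containing only the enzymes. The standard supplies r(F) alone, and borrowing that value for the other terms makes N semiquantitative.

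The balance also provides a test, because N should stay constant when enzyme dose and incubation time change. Run that series and, if possible, hydrolyze a known quantity of a modified oligonucleotide to check recovery.

P has no established structure or yield, and the evidence for it is only qualitative, so no constant can replace it. When both P and D are negligible, the equation reduces to ordinary calibration. When they are substantial and uncalibrated, validate a different hydrolysis, enter F in the budget as a minimum, or claim only detection.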